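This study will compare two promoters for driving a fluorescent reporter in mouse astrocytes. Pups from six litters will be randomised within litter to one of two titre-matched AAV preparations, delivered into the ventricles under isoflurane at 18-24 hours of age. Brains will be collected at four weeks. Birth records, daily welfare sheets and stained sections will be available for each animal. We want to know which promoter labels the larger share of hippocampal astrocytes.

**Timing.** We reviewed the injection age against the anaesthetic. Postponement to 48-72 hours is needed when mouse pups receive antagonised medetomidine-midazolam-fentanyl, since younger animals regain movement but die over the following day. Our animals receive isoflurane, and that restriction does not extend to inhaled agents. Injection will go ahead at 18-24 hours, with standard warming and postoperative observation.

**Primary outcome.** An assessor blinded to promoter will count cells in anatomically matched sections. For each mouse, coverage will equal the number of reporter-positive astrocytes divided by all astrocytes counted. Sections will be pooled within each animal, because the pup is the unit of randomisation.

**Comparison.** We will fit a linear model of coverage on promoter, with litter as a blocking factor, inspect the residuals, and report the difference with its 95% confidence interval. The fraction of labelled cells that are not astrocytes will be a secondary outcome.

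**Missing animals.** Deaths and failed injections will be listed by group, with their timing and any known cause. Exclusion criteria will be fixed before unblinding.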